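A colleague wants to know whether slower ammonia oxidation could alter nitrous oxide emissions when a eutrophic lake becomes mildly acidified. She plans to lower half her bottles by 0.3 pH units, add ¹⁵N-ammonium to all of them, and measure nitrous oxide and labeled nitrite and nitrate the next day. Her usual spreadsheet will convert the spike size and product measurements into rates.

The plan needs ammonium concentration and ¹⁵N fraction measured at both ends of each incubation. There is a lake, its ammonia oxidizers mostly bacterial, where such acidification cuts rates computed from the starting fraction by 10–15% without lowering those from ¹⁵NO₂⁻ dilution. Her spreadsheet assumes a fixed fraction, so any extra tracer dilution in acidified bottles would resemble inhibition. She should try dividing labeled product per day by each treatment's average fraction instead. Slower oxidation should enter her explanation of emissions only if it survives that recalculation and recurs in fresh water.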